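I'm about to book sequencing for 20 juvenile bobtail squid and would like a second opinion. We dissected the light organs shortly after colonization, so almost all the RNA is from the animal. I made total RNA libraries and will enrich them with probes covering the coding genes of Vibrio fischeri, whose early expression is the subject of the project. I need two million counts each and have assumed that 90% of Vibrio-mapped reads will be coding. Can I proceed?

Yes. Total RNA becomes a concern when the captured organism is a eukaryote, where residual rRNA can cut the countable share to 20-30% and prior poly(A) selection helps. Your only target is bacterial, so total RNA is correct, and selection would discard most of its messages.

Order 2 million / (Vibrio-mapped fraction × 0.9) reads per squid, plus extra for duplicates. Results vary among labs, so confirm both fractions on your least colonized organ, mapping to squid and Vibrio together with multimappers kept. Then run the others as planned.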